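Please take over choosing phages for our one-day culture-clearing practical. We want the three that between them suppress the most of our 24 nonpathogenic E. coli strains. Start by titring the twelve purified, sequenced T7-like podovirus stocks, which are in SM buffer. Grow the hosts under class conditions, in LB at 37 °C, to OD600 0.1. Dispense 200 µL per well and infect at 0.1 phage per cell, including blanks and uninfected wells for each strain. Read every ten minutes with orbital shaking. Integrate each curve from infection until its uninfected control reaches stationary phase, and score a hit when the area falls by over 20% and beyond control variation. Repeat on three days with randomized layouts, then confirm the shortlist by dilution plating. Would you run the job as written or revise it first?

Anything added with the phages could affect growth, so I will begin with the stocks. SM buffer contributes salt, Tris, magnesium and sometimes gelatin. Magnesium can influence adsorption, but each well needs only roughly one or two million phages, so stocks of ordinary titre will contribute very little buffer. T7-like phages generally infect well in LB without supplements. Crude lysates might carry bacteriocins or chloroform, but these stocks are purified and will be heavily diluted.

I next ask what the growth conditions do to the hosts. Medium and temperature affect capsules and lipopolysaccharide, which can determine whether these phages attach. That could mislead me if I were predicting performance elsewhere, but LB at 37 °C is what the class will use. Similarly, a titre measured on one host will not give the same effective dose on every strain, but poor infection at a practical dose is part of what I want to detect.

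The plate brings its own effects. Oxygen is limited in 200 µL wells, edges evaporate, and debris scatters light after lysis. Shaking, blanks, matched uninfected wells and changing layouts should keep these small relative to the clearing caused by a strongly lytic phage. Resistant cells could regrow and conceal early killing, but ending integration when the control reaches stationary phase limits their influence and suits a one-day exercise.

Could reduced area reflect something other than productive infection? At 0.1 phage per cell, the initial inoculum can kill only about a tenth of the population, so substantial suppression will usually require multiplication. Dilution plating then distinguishes individual plaques from nonspecific inhibition. A 20% reduction need not mean a completely clear culture, but your stated goal is breadth of suppression, and the curves will show which pairings clear most visibly.

I would run the job as written and choose the three phages whose confirmed hits together cover the most strains. I am fairly confident that the risk of a misleading selection is low.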